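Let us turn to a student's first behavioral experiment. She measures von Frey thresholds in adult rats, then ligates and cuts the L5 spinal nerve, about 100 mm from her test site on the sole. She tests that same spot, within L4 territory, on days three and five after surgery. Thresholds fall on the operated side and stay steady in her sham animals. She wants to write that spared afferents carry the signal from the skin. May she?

Severed L5 axons can grow around a ligature, rejoin the sciatic nerve and eventually supply the paw again. They may conduct from the sciatic by two weeks and reach the foot by three to four. At those later times, you would have to test that route, or cut it again, before crediting a response entirely to spared fibers.

So ask whether the axons could have arrived. Divide the distance by a generous growth rate of 4 mm per day. For her 100 mm, you get 25 days. Tracers can reveal a connection somewhat sooner, so start being careful at about three weeks.

Now look at her calendar. She finished on day five. Even an axon that set off immediately would have covered only 20 mm, leaving it far short of the sole. Touching that skin can excite only fibers that are still connected to it.

Yes, then, she may write her sentence. She needs no tracer and no second operation. She compares thresholds with baseline and shams as usual, and reports the site and testing days.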